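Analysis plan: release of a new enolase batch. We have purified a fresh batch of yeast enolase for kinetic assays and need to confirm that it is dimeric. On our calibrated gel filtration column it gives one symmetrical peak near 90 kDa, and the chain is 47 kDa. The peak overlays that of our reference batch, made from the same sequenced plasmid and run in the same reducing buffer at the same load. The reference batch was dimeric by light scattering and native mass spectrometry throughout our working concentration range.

Apparent masses arise from comparing elution with that of standards, so they reflect shape and dissociation as well as subunit number. They can mislead when a stoichiometry rests on the column and a crystal structure alone, especially if the sequence differs by a cysteine. Here, the identical variant has already been weighed independently of shape, in the same redox state and across the relevant concentrations. The column only needs to show that the batches match. We will divide 90 by 47, record a dimer with reference to the earlier measurements, and release the batch.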